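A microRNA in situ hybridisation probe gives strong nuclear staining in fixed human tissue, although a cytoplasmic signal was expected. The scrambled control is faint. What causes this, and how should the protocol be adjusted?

The likeliest cause is off-target binding to nuclear nucleic acids, which a scrambled probe cannot exclude. Test these on adjacent sections:

1. For low stringency, raise hybridisation and wash temperatures by 3 to 5 °C and reduce probe two- to fourfold.
2. Overdigestion exposes nuclei and releases cytoplasmic microRNA, so halve the proteinase K and consider EDC postfixation.
3. The probe may detect nuclear precursors. Matching staining with a loop or flanking probe supports this. A few microRNAs, such as miR-1275, also match transcribed ribosomal DNA, though evidence that they originate there is mixed. Older assemblies omit most of these repeats, so search T2T-CHM13 with the mature sequence and probe any match's flanks.

Pretreatment is a quick discriminator: signal lost with RNase-free DNase suggests DNA binding, while loss with RNase indicates RNA. Include miR-126 as an endothelial positive control. Some mature microRNAs are nuclear, but before concluding that, confirm that tissue lacking the target stays negative and try an independent assay such as miRNAscope.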